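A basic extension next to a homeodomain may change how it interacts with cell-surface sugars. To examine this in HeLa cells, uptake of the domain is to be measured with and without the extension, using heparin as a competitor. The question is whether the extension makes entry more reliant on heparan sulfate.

One heparin dose cannot rank the constructs, because they might respond in opposite directions. Small amounts of long-chain heparin inhibit one cationic peptide, yet increase another cationic protein's measured uptake up to fivefold in CHO cells at 37 °C, where large amounts block it. Equal mixing ratios do not ensure equal behaviour.

Give each construct its own dose series, starting at zero and continuing until uptake falls. Then, without heparin, compare untreated and heparinase-treated cells. Credit the extension with added dependence if digestion removes a larger fraction of the extended construct's uptake.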